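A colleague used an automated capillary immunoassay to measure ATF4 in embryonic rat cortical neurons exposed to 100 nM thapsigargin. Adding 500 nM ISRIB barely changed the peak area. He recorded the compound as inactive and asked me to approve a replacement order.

Such peaks can arise because ISRIB partly restores neuronal translation while sparing ATF4, which it suppresses in glia and HEK293 cells. Before reordering, he should test the vial on HEK293 cells and measure neuronal protein synthesis by homopropargylglycine labeling, comparing vehicle and thapsigargin with and without ISRIB. Recovered synthesis shows activity even with an unchanged peak. A PERK inhibitor control should lower ATF4, so the two drugs cannot substitute for each other. Labs disagree about this neuronal pattern, and these checks will show whether his cultures follow it.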